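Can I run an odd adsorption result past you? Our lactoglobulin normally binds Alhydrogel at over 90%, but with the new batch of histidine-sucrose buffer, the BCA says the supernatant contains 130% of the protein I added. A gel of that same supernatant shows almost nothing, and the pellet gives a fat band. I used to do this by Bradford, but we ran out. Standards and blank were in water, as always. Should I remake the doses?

No, keep the doses. Your gel shows that the protein is on the Alhydrogel, and the impossible 130% is almost certainly the buffer reacting in the BCA assay, which a water blank cannot correct.

BCA measures copper reduction, so it responds to things Bradford largely ignores. Histidine interacts with the copper and distorts the response, while any glucose or fructose from the sucrose gives strong color, particularly if the buffer was autoclaved at mildly acidic pH. Your old batch might well have done the same had you tested it by BCA.

To confirm this and get a usable number:

1. Run the new buffer alone against water. If it turns about as purple as your supernatant, you have the explanation. Include the old batch if any remains.
2. Repeat with lactoglobulin standards made in the new buffer. Include supernatant from a protein-free Alhydrogel mixture as the background control, and protein in buffer without Alhydrogel as the 100% unbound reference.
3. If the background is too high to subtract reliably, put the supernatant and reference through desalting spin columns, or precipitate both with deoxycholate and TCA. Borrowing some Bradford reagent may be quicker.

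A280 against the protein-free supernatant is another option if your starting concentration is around 0.2 mg/mL or more. Lactoglobulin reads about 0.96 at 1 mg/mL in a 1 cm cell. Spin the sample twice, since stray gel particles scatter light.

If the doses are needed today, run the supernatant on a gel beside equal volumes of protein at 5%, 10% and 25% of the starting concentration. A band fainter than the 10% lane confirms your usual adsorption of over 90%. Meanwhile, keep the doses at 2 to 8°C and resuspend them before use.

Should only the new buffer give strong color, check how it was made and filter-sterilize future batches, because reducing sugars can slowly glycate lactoglobulin during storage.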